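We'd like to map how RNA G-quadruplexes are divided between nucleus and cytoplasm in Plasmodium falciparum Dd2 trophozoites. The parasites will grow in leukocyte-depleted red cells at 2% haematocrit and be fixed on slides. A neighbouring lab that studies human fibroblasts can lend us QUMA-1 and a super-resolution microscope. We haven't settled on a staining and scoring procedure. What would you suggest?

Many people would worry about signal from human white cells, but you are removing those.

I'd concentrate on the change of species. A probe gets called specific after a limited survey, and beyond that survey it may mark other things, all of which inherit the target's name. Mouse geneticists face this with OX40-Cre, a tool for deleting genes in T cells. It also acts in epidermis, so disease that starts in skin cells can be blamed on immunity.

In your slides, the overlooked source would be the parasite's DNA, probably its telomeres, although that detail is unproven. A direct map would exaggerate the nuclear share, and you might announce that folded RNA is retained in the nucleus. Sharper images wouldn't expose the mistake.

The RNA selectivity that QUMA-1 shows in human cells doesn't appear to survive the move to fixed P. falciparum, where DNase removes much of the staining and RNase only some. Prepare parallel permeabilised slides of one stage. Incubate for an hour at 37°C in buffer, about 0.12 U/µl DNase, or RNases A and T1, then stain with 1 µM QUMA-1 and DAPI. DAPI locates nuclei in undigested slides and checks that the DNase worked. Score compartments separately where you can resolve them, and map only RNase-sensitive, DNase-resistant fluorescence as candidate RNA quadruplexes.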